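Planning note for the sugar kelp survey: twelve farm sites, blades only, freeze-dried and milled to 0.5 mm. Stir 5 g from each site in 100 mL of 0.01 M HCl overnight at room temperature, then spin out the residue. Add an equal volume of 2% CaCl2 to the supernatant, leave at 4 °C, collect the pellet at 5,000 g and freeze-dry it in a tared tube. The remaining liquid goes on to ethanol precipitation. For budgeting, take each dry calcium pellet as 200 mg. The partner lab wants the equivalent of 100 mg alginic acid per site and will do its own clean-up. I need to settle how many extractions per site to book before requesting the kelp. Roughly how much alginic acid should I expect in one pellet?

It is tempting to treat 200 mg of calcium pellet as calcium alginate, worth roughly 180 mg of alginic acid, and book one extraction. Correcting for bound calcium is minor, though. What matters is whether alginate reaches the supernatant at all.

A chain in the milled blade starts out cross-linked in the wall by calcium and other ions. It meets cold dilute acid, with no carbonate or chelator to release it. Where protons replace those ions, it becomes alginic acid, which is also insoluble. Either way it mostly leaves with the residue at the first spin. Could the kelp neutralise the acid enough to change that? There is only 1 mmol of HCl, against about 7 mmol of uronate if I assume a typical 25% alginate content, so the pH probably rises. That may let some loosely held chains dissolve, but it doesn't remove the calcium cross-links. Overnight hydrolysis at room temperature should free little more. This step mainly extracts fucoidan, laminarin, mannitol and salts.

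What else could make up the weight? Any alginate that escapes forms a watery gel, and the unwashed pellet carries liquor containing about 10 mg of CaCl2 per mL plus kelp solutes. Freeze-drying keeps all of that, along with fines and any coprecipitated fucoidan, protein or mineral. The partner's clean-up can remove these, but cannot supply missing alginate. So the budgeted mass doesn't establish the content.

I'd expect only a few tens of milligrams of alginic acid per pellet, say 30 mg, and possibly almost none. I'm fairly confident that one pellet can't be relied on for 100 mg, but the figure itself is a rough judgement. I'll book one extraction per site and add a sodium carbonate extraction of the acid-treated residue, which should hold around a gram of alginate, and send that product. Before requesting all the kelp, I'll have the partner confirm the alginate yield from one trial batch.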